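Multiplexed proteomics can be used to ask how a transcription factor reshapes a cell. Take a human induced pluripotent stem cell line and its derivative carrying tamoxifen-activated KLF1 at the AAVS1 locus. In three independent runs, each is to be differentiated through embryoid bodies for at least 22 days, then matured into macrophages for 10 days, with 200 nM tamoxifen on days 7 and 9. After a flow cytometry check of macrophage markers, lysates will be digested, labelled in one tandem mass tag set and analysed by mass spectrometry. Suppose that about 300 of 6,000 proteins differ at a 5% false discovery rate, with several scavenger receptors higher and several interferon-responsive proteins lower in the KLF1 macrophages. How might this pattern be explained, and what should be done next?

Let's put the timescales side by side. We induce KLF1 for three days, but the lines spend at least 32 days differentiating separately, after engineering and selection. Both receive tamoxifen, so the drug is matched, but activation is completely confounded with line. Three runs simply reproduce any stable difference between them.

Could that difference be large enough? We have 5% of proteins changing, with roughly 15 expected statistical false positives. Clonal variation can plausibly shift a few percent of a proteome, meaning a hundred or more proteins, and scavenger receptors and interferon responses are especially sensitive to macrophage maturity and basal state. Leak could also contribute. As a rough illustration, 10% activity for a month equals three fully induced days in cumulative exposure, and acts while cell identity is being set.

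KLF1 may be promoting a scavenging, less inflammatory state like that of erythroblastic island macrophages, but baseline differences could give the same pattern, and these data cannot separate them. Next we should split each line into tamoxifen and vehicle wells across three differentiations, giving twelve samples in one tag set. We credit activation only with changes that are greater on treatment in the engineered line than in the parent, and take those into functional tests.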